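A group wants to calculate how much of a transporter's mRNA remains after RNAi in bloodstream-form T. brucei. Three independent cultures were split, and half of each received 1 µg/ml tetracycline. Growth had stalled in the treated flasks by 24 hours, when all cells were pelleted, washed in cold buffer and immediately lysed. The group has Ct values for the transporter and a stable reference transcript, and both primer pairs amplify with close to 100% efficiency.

Most people would reach for the ΔΔCt calculation, and here that is correct. A generous inducer dose can cause trouble when washed cells go back into culture, because carryover could prolong silencing and conceal recovery. Such work calls for doxycycline titrated from around 300 pg/ml to the lowest fully arresting dose. These cells were lysed immediately after washing, so there is no recovery period for residual tetracycline to affect. The routine induction stands.

The calculation follows from the way PCR generates a signal.

1. With doubling in every cycle, N starting copies become N × 2^c after c cycles. The threshold is crossed at a fixed amount of product, so N is proportional to 2^(−Ct).
2. Confirm that this product came from the intended RNA by inspecting the no-template and no-reverse-transcriptase controls. The target amplicon should lie outside the RNAi fragment, so that RNA from the construct is not counted. Then average the technical replicates.
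3. Differences in input affect target and reference together. Taking their ratio cancels this, which on the cycle scale means ΔCt = Ct(transporter) − Ct(reference).
4. Each treated flask has an untreated partner that defines its baseline. For each pair, calculate ΔΔCt = ΔCt(treated) − ΔCt(untreated).
5. Convert back to abundance. The fraction remaining is 2^(−ΔΔCt), and percentage knockdown is 100 × (1 − 2^(−ΔΔCt)). A shift of two cycles, for example, would mean that a quarter remains.
6. The independent cultures are the units of replication. Calculate the mean and confidence interval from the three ΔΔCt values, and then transform the mean and both limits to fractions.

Report the result as transcript remaining after 24 hours in 1 µg/ml tetracycline, alongside the growth counts. Protein may decline more slowly and would need its own measurement. There is no reason to repeat these inductions with a different drug or a smaller dose.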